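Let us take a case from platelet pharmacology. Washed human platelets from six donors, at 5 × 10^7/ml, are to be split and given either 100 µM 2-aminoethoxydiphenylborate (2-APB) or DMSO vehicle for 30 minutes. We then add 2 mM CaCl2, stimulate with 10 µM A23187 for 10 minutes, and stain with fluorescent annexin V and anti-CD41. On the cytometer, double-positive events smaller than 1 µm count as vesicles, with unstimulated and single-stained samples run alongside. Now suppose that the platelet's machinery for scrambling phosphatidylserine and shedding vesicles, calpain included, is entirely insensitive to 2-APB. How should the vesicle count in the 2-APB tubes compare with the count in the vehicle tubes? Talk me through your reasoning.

We should expect about the same vesicle count in the 2-APB and vehicle tubes, with both well above the unstimulated samples.

To see why, we follow the path from stimulus to vesicle. A23187 binds calcium and carries it across membranes. With 2 mM calcium outside, it produces a large, sustained rise in cytosolic calcium. This activates the scramblase TMEM16F, which exposes phosphatidylserine, and calpain, which cleaves the cytoskeletal proteins anchoring the membrane. The platelet then sheds small vesicles that carry CD41 and bind annexin V. By our assumption, 2-APB affects none of this machinery.

We know 2-APB mainly as an inhibitor of IP3 receptors and store-operated calcium entry, so it could matter if we were stimulating through a receptor. The ionophore, however, supplies its own route into the cell and does not need those channels.

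We might wonder whether 2-APB, present in tenfold excess, could interfere with A23187 itself and lower the count that way. It would have to sequester most of the ionophore or remove most of the calcium. It is not an effective calcium chelator, and calcium outnumbers it twentyfold in any case. Nor do we have a particular reason to expect it to bind A23187 tightly in competition with millimolar calcium. Moreover, 10 µM ionophore for ten minutes is a very strong stimulus for such a dilute washed suspension, so a modest loss of transport would still leave calcium high enough for scrambling and shedding. That possibility does not change our prediction.

Both tubes thus receive an effective calcium signal and respond with equally functional machinery. Absolute counts will vary among the six donors, so we compare each 2-APB tube with its own vehicle partner, and we expect those ratios to scatter around one.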